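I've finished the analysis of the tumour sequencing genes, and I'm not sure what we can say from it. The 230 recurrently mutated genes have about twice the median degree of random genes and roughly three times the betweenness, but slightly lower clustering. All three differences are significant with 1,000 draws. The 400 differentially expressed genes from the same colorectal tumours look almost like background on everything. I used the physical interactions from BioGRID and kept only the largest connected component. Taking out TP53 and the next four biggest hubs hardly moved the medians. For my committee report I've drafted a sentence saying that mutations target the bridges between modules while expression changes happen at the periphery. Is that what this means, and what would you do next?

Not yet. Higher degree usually brings higher betweenness and lower clustering, so your three differences may be one finding. My best bet is that much of it reflects how intensively cancer genes are studied, which inflates their BioGRID degree. Removing five hubs doesn't test this, because medians barely respond to a few extremes.

I'd do these in order:

- Redraw the 1,000 control sets matched on degree, using bins of at least 100 genes. If the betweenness and clustering differences vanish, drop the bridge claim.
- Match on publication count (from NCBI's gene2pubmed) and coding length, since long genes collect more mutations. Repeat in a systematic network such as HuRI or BioPlex, allowing for lower coverage.
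- Match on function too, since cancer genes concentrate in processes with their own topology, even in systematic networks. Genes carry several annotations, so start from random non-cancer sets and swap genes, keeping swaps that bring counts across a few dozen broad GO process terms closer to yours. Differences that vanish may just reflect function.
- If the signal survives, define modules with Leiden clustering and compare participation coefficients against degree-matched controls. This directly measures whether links spread across modules.

The differentially expressed genes look typical, which doesn't make them peripheral. Compare them with genes that passed your expression filter, and test the two lists against each other before claiming a contrast.

For the report, you could write: "Recurrently mutated genes had higher degree and betweenness than random genes in the BioGRID physical network, whereas differentially expressed genes resembled background. We are testing whether this reflects study bias or functional composition and whether the betweenness difference is independent of degree."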